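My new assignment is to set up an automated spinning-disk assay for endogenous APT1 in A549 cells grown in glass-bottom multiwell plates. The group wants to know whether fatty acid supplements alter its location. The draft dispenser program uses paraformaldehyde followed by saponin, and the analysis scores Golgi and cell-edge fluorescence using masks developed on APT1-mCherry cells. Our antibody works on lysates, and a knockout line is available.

This pipeline could end up measuring background in the wrong compartments. A bulky fluorescent tag appears to drive APT1's Golgi and surface pattern, whereas the native protein is mainly mitochondrial. Its epitope also seems to be masked in fixed cells. Even Triton can miss it, so saponin is unlikely to help, whatever microscope I use.

I will substitute denaturing retrieval for the saponin step. Fixed, quenched and washed wells get 5% SDS in 10 mM Tris base with 1 mM EDTA (pH 9.0) for 30 minutes. The plate then goes to 95°C for 5 minutes with the cells covered, provided its construction tolerates that. Once it cools, I will rinse at least three times with PBS, block overnight in 0.5% BSA, and stain. The analysis needs a TOM20 mask alongside a GM130 one.

Not every lab gets the same outcome, so a pilot comes first. Parental and knockout cells will each receive retrieval or, on an unheated plate, 5 minutes of 0.1% Triton. I will automate the condition with knockout-sensitive staining, after checking cell retention, organelle shape and both markers.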